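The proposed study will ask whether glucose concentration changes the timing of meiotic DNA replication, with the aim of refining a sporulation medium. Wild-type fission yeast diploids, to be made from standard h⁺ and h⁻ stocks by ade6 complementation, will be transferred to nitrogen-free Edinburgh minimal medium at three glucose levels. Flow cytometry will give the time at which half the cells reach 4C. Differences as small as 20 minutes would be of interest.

We will replace the proposed strains with diploids from nonswitching H1Δ17 parents, selected for a different antibiotic marker linked to each mat1 allele. Parents will be mated on malt extract and streaked the next day onto yeast extract with both antibiotics.

Ordinary ade6 diploids can contain cells that mate or fail to express both mating types, probably through mat1 instability. This is known for starvation in minimal sporulation liquid, so we regard it as a risk in our medium. Cells that never enter meiosis would lower the apparent replicated fraction, and fused pairs could raise it. Either might move the halfway time enough to matter.

At each glucose level, we will score about 200 cells from several independent clones after 24 hours for sporulation and mating. Starved mei3Δ and mei4Δ diploids will define the 2C and 4C positions. We will analyze all nonclumped cells and interpolate each culture's halfway time from frequent samples, since these strains do not ensure synchrony.

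We will report a timing effect only if it exceeds the variation among replicate cultures and microscopy shows comparable sporulation without mating.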